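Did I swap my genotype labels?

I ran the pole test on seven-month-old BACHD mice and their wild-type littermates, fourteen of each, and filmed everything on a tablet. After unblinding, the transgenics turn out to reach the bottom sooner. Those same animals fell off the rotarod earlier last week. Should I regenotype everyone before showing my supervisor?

**Best answer:** That pattern alone is no reason to doubt your labels. BACHD mice can beat wild-types down the pole from 2 to 12 months while doing badly on the rotarod. Young N171-82Q mice can too, whereas six-month-old zQ175 heterozygotes tend to be slower, so expectations must fit the model, age and task.

A stopwatch rewards sliding as well as skill. Tally slides and falls from your footage, then compare controlled descents separately, reporting exclusions by genotype. Results vary between labs, so confirm the direction in fresh animals with a two-sided test.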